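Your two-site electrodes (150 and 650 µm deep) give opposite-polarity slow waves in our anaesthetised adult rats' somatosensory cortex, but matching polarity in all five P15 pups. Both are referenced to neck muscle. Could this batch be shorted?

A short is unlikely, especially if the same batch gives opposite polarities in adults. My best bet is that both sites lie above the reversal point in the pups. In rat somatosensory cortex, at least the hindlimb area under urethane, slow waves flip polarity near 400 µm in adults but around 750 to 900 µm at P15. The layers are already about adult thickness, but the middle layer synaptic currents are immature, so a layer VI generator dominates and both your sites see its positive return current.

The next possibility is that the neck reference is adding a shared signal, which matters more because pups' cortical waves are small. Anaesthetic depth can also differ in pups, giving burst suppression instead of comparable slow waves.

I would check in this order:

1. Subtract one channel from the other in your existing recordings. A short leaves almost nothing but noise, whereas separate sites show different amplitudes and their own spikes or fast activity.
2. Measure resistance between the two pins with the electrode clean, dry and unplugged. It should read open circuit, so replace any that conducts. Include the connector and adapter, particularly if the pups use different ones.
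3. In the next pup, zero at the pia and advance past your usual depth in 50 to 100 µm steps, waiting a couple of minutes at each. Expect the lower site to fade gradually, perhaps staying nearly flat at 1,000 µm, then invert. If so, use sites at about 200 and 1,500 µm for pups.
4. If it never reverses, move the reference to a silver wire over the cerebellum. Shared waves that shrink or track breathing or heartbeat implicate the neck reference.
5. If you see long flat periods between bursts, lighten the anaesthetic slightly while maintaining absent withdrawal reflexes, and keep body temperature near 37 °C.

The reversal varies between pups and is barely visible in some, so before ordering a new spacing, get the whole depth profile with a linear probe in several. Coat it with DiI to confirm the layers, since the reversal marks different layers at the two ages.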